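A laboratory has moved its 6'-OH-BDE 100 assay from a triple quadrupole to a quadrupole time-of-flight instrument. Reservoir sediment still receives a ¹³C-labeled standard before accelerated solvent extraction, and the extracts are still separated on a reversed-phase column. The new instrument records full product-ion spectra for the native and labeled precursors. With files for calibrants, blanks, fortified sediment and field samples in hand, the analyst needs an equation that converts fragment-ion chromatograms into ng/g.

The equation follows from what happens before detection. Suppose a sample holds N ng of native compound and receives M ng of label. Both partly transform, especially during this extraction, into an unidentified OH-pentaBDE with slightly shorter retention. Accurate mass cannot distinguish isomers, so the new detector also sees two peaks per channel.

Let e be the shared recovery, and let f and g be the native and labeled fractions converted. The parent areas are proportional to eN(1 − f) and eM(1 − g). Their ratio tracks N/M only when f equals g, and becomes unmeasurable when too little parent remains. If the product responds like the parent, its areas are proportional to eNf and eMg. Addition then gives eN and eM, removing both unknown fractions. The useful ratio is therefore

R = (native parent + native product)/(labeled parent + labeled product).

To obtain these four areas and use them, proceed as follows.

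1. Compare fortified sediment with a solvent calibrant to establish the spacing of the pair in each channel.
2. Position a window over both peaks using each injection's labeled trace, allowing for matrix shifts.
3. Require each native peak to align with its labeled counterpart and show the confirming fragment. Inspect the earlier position even without a parent, and reject other isomers.
4. Compute R for every injection, and regress calibrant R on the native/labeled concentration ratio to get slope a and intercept b.
5. Since N/M = (R − b)/a, the concentration in W grams of dry sediment is [(R − b)/a] × M/W.

Equal response is an untested premise, so mark results supported only by product. Estimate f and g from the product's share in each channel. A difference points to unequal conversion, standard impurity or coelution. Report summed-area recoveries for the label and native spikes, because even corrected values can approach half the true amount.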